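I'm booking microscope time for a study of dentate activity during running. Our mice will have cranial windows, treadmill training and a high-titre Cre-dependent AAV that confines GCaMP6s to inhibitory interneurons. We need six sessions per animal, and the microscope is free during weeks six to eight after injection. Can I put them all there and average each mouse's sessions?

Your whole dataset would come from cells that have housed a sensor for weeks, and a sensor can change the activity that it reports. In the dentate, those dates catch my eye. Strong viral expression of slow indicators can produce generalized seizures at just that stage, which is why one normally gives up sensitivity and uses GCaMP6f for granule cells.

But the trouble depends on expression in the granule cells themselves, which gate excitation entering the hippocampus. Your indicator is restricted to interneurons, where it doesn't have that effect.

Go ahead and book those weeks. Space the six sessions evenly, keep the time of day consistent, average within each animal, and count mice as your replicates.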